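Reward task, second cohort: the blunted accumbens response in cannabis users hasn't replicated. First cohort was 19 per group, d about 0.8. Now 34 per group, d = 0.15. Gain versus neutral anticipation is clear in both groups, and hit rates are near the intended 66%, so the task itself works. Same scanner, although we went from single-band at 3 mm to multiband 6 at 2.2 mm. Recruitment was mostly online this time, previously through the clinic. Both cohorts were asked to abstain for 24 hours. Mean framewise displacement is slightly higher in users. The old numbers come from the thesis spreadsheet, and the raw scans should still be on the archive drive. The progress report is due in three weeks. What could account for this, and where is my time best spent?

My best bet is that the first estimate was inflated by a small sample. The 95% intervals are roughly 0.15 to 1.45 and -0.35 to 0.65, and the two effects do not differ significantly. A true effect around 0.3 or 0.4 could easily produce both.

Recruitment comes next, because clinic users tend to have heavier use, more dependence and more comorbidity. Compare the cohorts on those, plus nicotine and actual time since last use. Third is the sequence: multiband 6 with small voxels costs signal-to-noise deep in the brain and can weaken accumbens reward responses. A clear task effect does not guarantee reliable individual differences, so check accumbens temporal SNR and split-half reliability. Analysis differences or a spreadsheet error are also possible, while slightly higher motion is the weakest candidate.

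Restore the archive today, and tabulate participant characteristics while it copies. Spend the first week putting both cohorts through one pipeline, such as fMRIPrep, with the same anatomical accumbens mask, contrast and motion rules, all fixed beforehand. Censoring volumes above 0.5 mm framewise displacement is a reasonable sensitivity check. Compare the regenerated values with the spreadsheet person by person. If the original effect shrinks, it depended on the analysis, particularly if the thesis region was chosen from the group difference. In that case, check whether the thesis used hand-drawn outlines or only the most active voxels, since in a small nucleus these choices may shift one group more than the other. Change the outline and voxel selection one at a time to locate any disagreement, without assuming that the new mask is the more accurate.

If the effect survives, use week two for severity and data quality. Blunting confined to dependent users would point towards recruitment, though only as an exploratory finding. Poorer reliability in cohort two would implicate acquisition, in which case try 4 to 6 mm smoothing and ICA denoising, and pilot a lower multiband factor before scanning anyone else. Since recruitment and sequence changed together, you may not separate them.

Keep week three for writing. Report that the effect did not replicate, with both intervals and a pooled estimate, currently about 0.4. Detecting that with 80% power takes about 100 per group, so a few extra scans will not settle it.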